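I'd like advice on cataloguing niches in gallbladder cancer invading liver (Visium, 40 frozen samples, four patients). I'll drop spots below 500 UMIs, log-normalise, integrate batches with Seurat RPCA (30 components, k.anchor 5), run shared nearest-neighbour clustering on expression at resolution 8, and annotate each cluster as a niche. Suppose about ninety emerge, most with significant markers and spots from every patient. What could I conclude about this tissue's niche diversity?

The number of clusters from a neighbour graph depends heavily on the resolution, and 8 is far above the usual range of roughly 0.4–1.5. With 40 sections' worth of spots, it could yield ninety clusters just by slicing up a few tissue compartments and the gradients between them.

Significant markers don't validate those divisions, because you would be testing the same expression differences that defined them, with many spots making tiny differences significant. Nor does representation from every patient, since integration encourages mixing and arbitrary slices of a shared compartment will also be shared.

To build a catalogue, sweep the resolution upward from about 0.2 and merge clusters that are unstable under resampling. Keep those with coherent spatial locations, recognisable histology or cell composition, and markers that replicate in a held-out patient's unintegrated data.

As planned, you could conclude only that these settings partition the spots into about ninety expression clusters. That would not tell you how many niches exist, or that the tissue is especially diverse.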